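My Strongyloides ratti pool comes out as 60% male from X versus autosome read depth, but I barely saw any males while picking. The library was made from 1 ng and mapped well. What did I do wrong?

Your picking was probably fine. My best bet is that the X is underrepresented for technical reasons. Females are XX and males XO, so the usual male fraction is 2 × (1 − R), where R is X depth/autosome depth. A ratio of 0.70 gives 60% males, but only if pure females give 1.

The likeliest cause is library bias. S. ratti is only about 21% GC, and amplification from 1 ng, especially after tagmentation, loses AT-rich sequence. The X is about two percentage points lower in GC than the autosomes, which can pull pure females down to roughly 0.7, even with excellent mapping rates. That would explain your whole male signal, but it may not hold in every lab, so check your own female baseline.

The best control is infective third-stage larvae, which are all female. Prepare replicate pools identically from 1 ng, measure their ratio, b, and recalculate the male fraction as 2 × (1 − R/b).

Meanwhile, plot depth against GC in roughly fragment-sized windows, separately for X and autosomes. If the curves overlap, bias explains it, and you can recalculate from GC-matched windows.

Next I'd check the calculation. The X is more repetitive and less contiguously assembled, so mapping filters and gaps can drag down its mean. Use median depth over uniquely mappable sequence, confirm which scaffolds you counted as X, and leave out unplaced ones. Single-copy coding exons make a useful cross-check.

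GC matching may not remove all the bias, but if your ratio is also clearly below the female control's, there may really be male DNA present. Young larvae are hard to sex, so any picked or carried over from fresh faeces or early cultures could contribute, although reaching 60% would take a lot of them. Eggs inside free-living females wouldn't explain it, since their progeny are female. For an independent check, run qPCR or ddPCR on leftover DNA with two or three GC-matched loci each on X and the autosomes.

Next time, wash the picked adults through a few drops of clean buffer, aim for at least 10 ng, and use a ligation-based prep with six to eight cycles of an AT-tolerant polymerase such as KAPA HiFi, or go PCR-free if you have enough DNA. Even a good amplified prep can leave the X low, so keep the female control.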